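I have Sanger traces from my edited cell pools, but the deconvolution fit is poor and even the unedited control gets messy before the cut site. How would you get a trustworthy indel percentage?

Fix the PCR or sequencing first, then rerun the analysis. ICE and TIDE both rely on a clean control, so I would not report a percentage from these traces.

The likeliest problem is a mixed template from nonspecific products, primer dimers or leftover PCR primers. Run the control amplicon on a 2% gel. If there are extra bands, raise the annealing temperature or redesign the primers. If there is one band, clean it up and sequence with a nested primer.

Where the mess starts helps distinguish the causes. Overlapping peaks from the beginning suggest mixed products or multiple priming sites. Weak, noisy signal throughout suggests too little template or poor cleanup. A clean read that deteriorates after a homopolymer indicates slippage, while one that abruptly doubles elsewhere suggests a heterozygous indel in the parental line or a coamplified pseudogene. For slippage or an existing indel, read from the other side or place the primer beyond it. For a pseudogene, put the PCR primers in unique flanking sequence. The first 30 to 50 bases are normally poor, so your primer may simply be too close.

For the repeat, amplify 500 to 800 bp from about 100 ng of genomic DNA with a high-fidelity polymerase, placing the sequencing primer 150 to 250 bp from the cut. Sequence the parental control alone in both directions first, which saves paying for another failed set. Once it is clean, process the pools alongside a fresh control.

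I would accept an R² of about 0.9 or better, forward and reverse estimates within roughly five percentage points, and near-zero editing when two independent controls are compared. In TIDE, widen the indel range from the default 10 bp if you see larger deletions.

If the locus stays messy, or you need to measure editing below about 5%, use amplicon deep sequencing with CRISPResso2, aiming for 10,000 reads per sample and including the control. Both methods miss deletions that remove a primer site.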